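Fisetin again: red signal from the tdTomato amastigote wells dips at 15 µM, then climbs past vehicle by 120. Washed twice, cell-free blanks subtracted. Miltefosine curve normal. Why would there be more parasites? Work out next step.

There probably aren't more parasites. My best bet is fluorescence from fisetin retained in the host cells. At tens of micromolar, the broad green emission of flavonol aglycones can leak through red filters, and washing and cell-free blanks can both miss it. Miltefosine would not reveal this.

Next, get the IC50 from counts. Run the same fisetin dilutions on uninfected and infected cells, with identical incubation and washes, and read red and green channels. Fix and Giemsa-stain parallel chamber slides for vehicle and every dose, counting amastigotes in 200 to 500 macrophages each. Multiply percentage infected by mean amastigotes per infected cell, normalise to vehicle and fit.

- If uninfected cells also brighten with dose, the signal comes from fisetin or stressed cells. Narrow bands near 555 nm excitation and 590 nm emission, or subtracting dose-matched uninfected wells, may help, but trust neither until it agrees with counts.
- If only infected wells brighten but counts do not rise, suspect fisetin in the parasites or more reporter per parasite.
- If counts really rise, fisetin may be suppressing host defences, which is plausible for an anti-inflammatory flavonoid. Compare host cell numbers too, since better attachment also raises the well total.

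Look for crystals at 120 µM before washing, as precipitate can stick to monolayers, and drop any insoluble doses. Measure macrophage CC50 alongside, since fisetin can damage the host before it halves parasite numbers. Don't fit the present curve: the dip at 15 µM may be real inhibition, but report it only if uninfected wells show no extra signal there and counts confirm it.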